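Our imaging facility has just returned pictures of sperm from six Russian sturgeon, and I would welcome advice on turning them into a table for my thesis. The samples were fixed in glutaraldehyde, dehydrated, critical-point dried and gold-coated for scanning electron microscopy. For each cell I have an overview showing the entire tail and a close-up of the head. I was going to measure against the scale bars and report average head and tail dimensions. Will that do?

Yes, that will do. The preparation to worry about in this species is a bright-field smear stained with Diff-Quik or eosin alone, where heads swell before tails become clear. Such work calls for Spermac. Your cells were prepared for electron microscopy and never met either stain, so you have no reason to repeat the work.

Calibrate each picture from its own scale bar, since the overviews and close-ups differ in magnification. Take head length and greatest width from the close-up, and trace the curve of the tail on the matching overview. Leave out broken or overlapping cells and any heads that are obviously tilted. Aim for around 30 cells from each fish.

Define your boundaries in the table legend, for example by including the acrosome in the head and the midpiece in the tail. Calculate a mean for each male, then give the mean and standard deviation across the six. Describe the preparation too, because dehydration and drying can shrink cells somewhat, as in any scanning electron microscopy work.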